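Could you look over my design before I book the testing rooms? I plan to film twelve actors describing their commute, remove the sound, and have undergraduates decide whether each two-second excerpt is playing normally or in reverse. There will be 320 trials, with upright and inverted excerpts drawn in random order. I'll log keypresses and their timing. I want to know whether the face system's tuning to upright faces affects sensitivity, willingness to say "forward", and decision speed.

Book enough time for a second group. Your sequence should give an upright advantage of roughly half a d′ unit, a criterion gap near 0.3 with upright faces favoring "forward", and slightly slower inverted responses. With orientations in separate blocks, only the sensitivity advantage remains evident, so your design alone can't assign all three to face processing.

1. Randomly allocate students to your sequence or to two single-orientation blocks. Start half the blocked group with upright faces and half with inverted.
2. Keep excerpts, trial totals and exclusion rules identical. It is unsettled whether mixing, practice or the people tested produce the discrepancy.
3. Reverse half the excerpts in every block, and take answers after playback ends.
4. Per student and orientation, find the "forward" rates for normal (H) and reversed (F) excerpts. Calculate d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal. Check each c against zero, with negative meaning a "forward" bias.
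5. Test the group-by-orientation interaction for c and log reaction time.

Report the sensitivity effect. Describe gaps that reliably shrink as design-dependent, and those that persist as not explained by mixing alone.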